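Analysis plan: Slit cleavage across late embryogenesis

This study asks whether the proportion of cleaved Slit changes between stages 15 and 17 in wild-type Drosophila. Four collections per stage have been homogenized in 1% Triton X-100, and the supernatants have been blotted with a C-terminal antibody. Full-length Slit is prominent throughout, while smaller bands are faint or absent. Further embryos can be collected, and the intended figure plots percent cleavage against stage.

Only Triton-soluble material was loaded, and only one end of Slit was probed. These blank regions could therefore reflect poor recovery and cannot be entered as zero cleavage.

We will first examine 80 kDa, where some groups see the fragment without collagenase, and 40 kDa, where others see it reliably only after digestion. That disagreement is unresolved, so we will verify the behavior locally. An N-terminal band around 150 kDa will establish cleavage, and amontillado mutants will test any 80 kDa candidate.

Should both positions remain blank, possible matrix retention will be tested before degradation is proposed. For each stage, about 75 embryos will be gently dissociated and the medium saved. Washed cells in 20 µL PBS will receive 2 µL of 10 mg/mL type VII collagenase, or buffer, for 20 minutes at room temperature. Following a seven-minute spin at 4,000 × g, we will blot supernatants, lysed pellets and medium, alongside Triton pellets extracted in hot SDS. Digesting soluble full-length Slit will control for artificial cutting.

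We will plot fragment / (fragment + full-length), a steady-state estimate, only where both forms are comparably recovered and detected.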